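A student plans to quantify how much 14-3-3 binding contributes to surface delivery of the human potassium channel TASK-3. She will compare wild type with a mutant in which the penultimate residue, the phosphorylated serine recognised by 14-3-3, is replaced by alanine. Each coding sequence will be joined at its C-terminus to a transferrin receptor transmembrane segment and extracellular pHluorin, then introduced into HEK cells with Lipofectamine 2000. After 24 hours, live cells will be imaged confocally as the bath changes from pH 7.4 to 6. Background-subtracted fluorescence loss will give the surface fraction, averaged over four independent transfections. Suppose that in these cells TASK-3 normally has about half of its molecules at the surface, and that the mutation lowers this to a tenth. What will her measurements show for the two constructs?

The two constructs will give about the same surface fraction, probably both low, near the mutant's tenth. She will not see the true fivefold difference.

A tag often leaves trafficking intact, so the question is whether this one disturbs anything the comparison depends on. It does. TASK-3 ends in RRKSV, and 14-3-3 recognises the phosphoserine as part of an extreme C-terminal motif, in which the final valine and its free carboxyl group contribute to binding. Bound 14-3-3 masks an adjacent basic retention signal, allowing the channel to escape retrieval to the endoplasmic reticulum. Joining a transmembrane segment to that valine removes the free end and buries the motif within a longer, membrane-tethered chain. The wild-type fusion therefore already lacks normal 14-3-3 binding, leaving the alanine substitution little to remove.

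The shared level is less certain than the loss of the difference, because the fusion could also weaken the retention signal and raise both values. Either way, four transfections will reproduce the artefact, and she could wrongly conclude that 14-3-3 contributes little.

She should leave the C-terminus native and put the reporter elsewhere, for example an HA epitope in an extracellular loop, comparing staining of intact and permeabilised cells. Checking that the tagged wild type still carries current and binds 14-3-3 would confirm that it can report the effect.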